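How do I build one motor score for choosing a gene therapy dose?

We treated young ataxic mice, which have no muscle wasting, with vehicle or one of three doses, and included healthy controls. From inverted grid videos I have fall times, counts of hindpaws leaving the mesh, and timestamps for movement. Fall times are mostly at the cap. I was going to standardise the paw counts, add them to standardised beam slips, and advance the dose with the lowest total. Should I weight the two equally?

Among mice strong enough to hang, letting go with the hindpaws while the forepaws hold can indicate better coordination. Healthy animals do it while climbing, whereas ataxic ones mostly hold on and pause. An effective dose could therefore raise your count, and your total would penalise recovery. The sign matters more than the weights.

Have the clips rescored blind, separating these releases from missed grasps and grip losses that immediately cause a fall. Extract immobile time too, fixing a minimum bout near 1 s on coded pilot footage, because typical stops last only two or three seconds. Divide both measures by time spent hanging.

Before combining anything, run Spearman correlations against beam slips within each genotype, keeping dose groups apart so that treatment cannot create the association. Support for the release measure is limited, and nobody should assume that every release is voluntary. Reconsider it if it goes with more slips or earlier falls.

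If the directions hold, one possible impairment score is z(beam slips) + z(fraction of time immobile). Report release rate beside it, with an increase supporting benefit. Check general activity before choosing, since fatigue or reduced exploration also affects these grid measures.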